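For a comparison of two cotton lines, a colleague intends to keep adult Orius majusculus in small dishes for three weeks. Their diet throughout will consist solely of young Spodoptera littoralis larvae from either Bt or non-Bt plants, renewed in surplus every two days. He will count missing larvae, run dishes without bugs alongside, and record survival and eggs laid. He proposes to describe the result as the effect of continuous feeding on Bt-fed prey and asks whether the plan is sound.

The plan is sound. The thing to check in an assay like this is whether the predators get a richer food between or alongside their prey meals. When Ephestia eggs alternate with these larvae every two days, the bugs remove only about a third as many larvae per prey period, and time on prey then overstates intake. Here, larvae are the whole diet. He already has exclusive feeding, the worst case for exposure through this prey, and needs neither a schedule correction nor a control with gaps between egg meals.

He can work in the usual order.

1. Assign bugs of similar age at random to the two cotton lines, with the same number and sexes in each dish, and intersperse the dishes in the cabinet.

2. Offer the same surplus of similarly sized larvae in every dish, because the number offered can affect removal.

3. Handle the dishes without bugs identically for each line, so that larvae lost for other reasons are not credited to predation.

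4. At every renewal, record the remaining larvae, living bugs and eggs laid, and then restore the prey supply.

5. Confirm that losses with bugs clearly exceed those without. Subtract the background loss for the matching line and express the remainder per living bug per two-day period. Call this removal, since a missing larva has not necessarily been eaten.

6. Compare survival and fecundity between lines, treating the dish as the replicate. Present removal beside them so that readers can see whether feeding differed.

The result will describe bugs living entirely on these larvae under laboratory conditions, which is just what he proposes to claim. He should run the assay as planned.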